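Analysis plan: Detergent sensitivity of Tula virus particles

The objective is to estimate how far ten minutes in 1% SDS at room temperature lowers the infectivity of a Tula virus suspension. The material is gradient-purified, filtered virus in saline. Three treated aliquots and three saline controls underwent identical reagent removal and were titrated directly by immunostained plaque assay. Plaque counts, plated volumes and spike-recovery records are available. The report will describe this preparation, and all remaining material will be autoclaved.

The usual analysis compares treated and control titres, and its weakness is that the answer does not carry over to infected cells, which can remain infectious in unheated SDS. That weakness does not affect this study. Both the material and the question concern purified particles, so the standard calculation will be used without an infected-monolayer arm.

1. We will check the spike-recovery records to confirm that residual detergent did not suppress plaques.
2. Each titre will be calculated as plaques divided by the product of the dilution and the plated volume in millilitres.
3. For samples with plaques, the log reduction will be log10(control titre / treated titre).
4. For samples without plaques, it will be reported as at least log10(control titre / detection limit). The limit will reflect the least diluted sample that could be validly read.
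5. Every replicate will be shown with its measurable range, and lower bounds will not be averaged as exact values.

The conclusion will state the reduction achieved for this suspension at the specified concentration, time and temperature.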